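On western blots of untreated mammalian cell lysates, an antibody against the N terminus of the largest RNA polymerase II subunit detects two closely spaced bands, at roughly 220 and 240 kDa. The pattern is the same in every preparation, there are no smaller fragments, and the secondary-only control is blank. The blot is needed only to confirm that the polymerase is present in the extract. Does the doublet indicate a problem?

No, that is the expected pattern for RPB1. The lower band is the hypophosphorylated form, IIa, and the upper is IIo, whose C-terminal domain is heavily phosphorylated during transcription and slows migration. An N-terminal antibody recognizes both, so your blot confirms that the polymerase is present and you can carry on.

Label the bands IIa and IIo in the figure. If you ever compare amounts between extracts, quantify them together, since their ratio can shift with phosphatase activity during lysis.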